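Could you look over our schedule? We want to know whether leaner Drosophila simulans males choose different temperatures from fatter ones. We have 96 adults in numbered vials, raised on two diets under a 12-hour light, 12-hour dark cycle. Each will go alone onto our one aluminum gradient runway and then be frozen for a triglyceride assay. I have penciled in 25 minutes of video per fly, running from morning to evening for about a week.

Plan on three minutes and one reading per fly. A lone Drosophila adult typically settles by then, so further filming gives much the same preference. Waits of 20–30 minutes come from group assays. Your schedule would also mix time of day into the fat comparison, because flies choose warmer temperatures as the light period advances.

1. Set up an 18–30°C gradient on a runway about 30 by 2.5 cm, with Fluon on the walls and ceiling. Let it equilibrate for about ten minutes. Hold the room near 25°C and 50–65% humidity, with steady lighting.
2. Check the timing on spare simulans, since the evidence for it is limited and may not transfer between species or runways. Compare readings at 3, 10 and 20 minutes, starting with about a dozen flies per duration, at matched times of day. Lengthen the trial only if the drift matters beside the difference you hope to detect. Watch for sluggish flies trapped at the cold end.
3. Check that the setup shows the expected behavior: warmer choices late in the day, cooler choices in flies kept dark, and similar individual choices on consecutive days.
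4. Reserve the same two mid-afternoon hours each day, and alternate the diets within each session.
5. Introduce one male, leave him undisturbed for three minutes, and record the temperature where he sits. Check any infrared thermometer against a contact probe, because bare metal and plastic lids mislead it.
6. Retrieve him, freeze him under his number, and recheck the gradient.

Flies per session equals window length divided by trial plus handling time. With two minutes of handling, that is 120 ÷ (3 + 2) = 24, so you need four afternoons. Your 25-minute trials would fit only four flies into each of those sessions. Finally, relate each male's reading to his triglyceride value, allowing for diet and test day.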